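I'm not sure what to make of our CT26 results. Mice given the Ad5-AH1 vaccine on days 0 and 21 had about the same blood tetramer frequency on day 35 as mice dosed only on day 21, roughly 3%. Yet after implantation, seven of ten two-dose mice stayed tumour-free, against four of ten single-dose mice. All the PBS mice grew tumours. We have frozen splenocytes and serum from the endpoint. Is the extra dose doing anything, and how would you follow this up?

It may be, but these data can't tell you. Seven versus four of ten gives a Fisher's p of about 0.37. Similar tetramer frequencies are plausible because anti-Ad5 antibodies blunt boosting, and you're comparing an older response with one near its peak.

Use the splenocytes for AH1 peptide titration with IFN-gamma and TNF staining, plus tetramer with CD127, KLRG1 and CD62L, since function or memory could differ. Check serum for Ad5 neutralisation. Treat both as exploratory, because tumour burden confounds endpoint samples.

Next, compare day 0 only, day 21 only, both doses and empty vector alone, sampling before challenge. Give buffer for skipped doses, since empty Ad5 first usually weakens CD8 priming and would exaggerate the extra dose's benefit. This varies between labs, so check with an empty-then-vaccine arm. If day 0 alone matches both doses, timing is the likely explanation. Confirming 70% versus 40% needs about 45 mice per arm, so I'd first pilot a tougher challenge or a heterologous boost for clearer separation.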